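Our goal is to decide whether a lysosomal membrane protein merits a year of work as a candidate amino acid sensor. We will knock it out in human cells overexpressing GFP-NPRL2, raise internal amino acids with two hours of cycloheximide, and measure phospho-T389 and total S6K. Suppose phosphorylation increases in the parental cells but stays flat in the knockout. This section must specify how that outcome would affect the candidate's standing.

That outcome would show that the knockout alters the response to translation inhibition. It would not place the candidate in amino acid sensing, because no short-lived protein is replaced during the treatment. Overexpressed GFP-NPRL2, a subunit of the mTORC1 inhibitor GATOR1, can be substantially depleted in two hours. Whether that contributes to activation is unknown, so a knockout that merely slowed an inhibitor's degradation might look like one that removed a sensor.

The decision will therefore rest first on a drug-free test. Both genotypes will undergo 50 minutes of amino acid withdrawal followed by 10 minutes of restoration, with matched dishes kept starved. We will express phospho-T389 relative to total S6K and compare the increase over starved controls between genotypes. If the parental cells fail to recover, we will adjust the timings before interpreting the knockout.

Normal recovery in the knockout would leave the sensor proposal unsupported by these data. We will advance the candidate only if recovery is reproducibly altered and re-expressing the protein corrects it.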